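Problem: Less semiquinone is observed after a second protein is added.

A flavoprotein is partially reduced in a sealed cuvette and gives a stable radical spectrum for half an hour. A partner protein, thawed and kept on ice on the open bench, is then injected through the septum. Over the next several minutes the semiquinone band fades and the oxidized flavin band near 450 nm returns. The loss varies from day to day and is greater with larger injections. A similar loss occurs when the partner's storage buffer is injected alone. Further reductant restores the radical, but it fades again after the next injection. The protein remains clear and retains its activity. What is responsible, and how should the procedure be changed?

Oxygen dissolved in the injected solution is almost certainly reoxidizing the semiquinone. Buffer alone reproduces the loss, larger volumes worsen it, and reductant reverses it. Ice-cold aqueous buffer holds up to about 0.4 mM oxygen, so 50 µL added to 1 mL delivers up to 20 µM, enough to oxidize at least 40 µM semiquinone. Differing time on the bench would explain the daily variation.

Change the procedure as follows:

1. Exchange the partner into anaerobic buffer in a glovebox, or give it about ten gentle vacuum and argon cycles. Avoid bubbling, which denatures protein.
2. Concentrate it so that the injection is small, and use a gastight syringe flushed with anaerobic buffer. Better still, deoxygenate it in a sidearm and tip it in.
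3. If traces persist, add protocatechuate (about 1 mM) and its dioxygenase (about 0.1 U/mL) to both solutions, checking that they leave the radical unchanged.

To confirm the cause, inject equal volumes of aerated and deoxygenated storage buffer. Only the aerated one should cause fading. If both do, try a puncture with an argon-flushed syringe to test for a leaking septum, then check the buffer for an oxidant such as leftover ferricyanide. Once the buffer blank is stable, any further loss beyond dilution can be investigated as a real effect of the partner.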